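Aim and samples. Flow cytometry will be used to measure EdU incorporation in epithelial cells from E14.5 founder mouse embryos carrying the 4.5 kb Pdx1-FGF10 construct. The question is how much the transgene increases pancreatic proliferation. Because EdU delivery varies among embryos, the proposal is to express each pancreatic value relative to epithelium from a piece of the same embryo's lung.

Use nontransgenic littermates as the reference, comparing like organs within each litter, and analyze lung as an outcome. This transgene is active there too and causes overgrowth and malformation in about half of founders, so dividing by lung could distort the pancreatic effect.

Because a single lobe may be involved, all lobes will be dissociated separately, with an aliquot of each reserved for transgene-specific RT-PCR. Collection will remain at E14.5, ahead of the deaths expected around birth. No founder lobe, however normal it appears, will enter the baseline.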